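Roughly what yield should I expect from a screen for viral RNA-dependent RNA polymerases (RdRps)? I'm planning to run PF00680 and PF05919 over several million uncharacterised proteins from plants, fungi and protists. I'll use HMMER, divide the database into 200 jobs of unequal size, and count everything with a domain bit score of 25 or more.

Best answer: People will warn that E-values shift with database size, but you're filtering on bit scores, so the unequal jobs don't matter.

What governs your yield is that you're running ready-made detectors over a huge, mixed background. If a detector's training examples included something common in that background, it will faithfully find that thing, and the rare target can be swamped.

Here the common thing is reverse transcriptase (RT), a distant RdRp homologue that abounds in genomes and has been present in the alignments behind both profiles. With an affected release, expect a long list that is mostly RT relatives. A search this broad and permissive can overstate the viral count tenfold or much more, though you'll have to measure your own factor.

A high score alone won't tell you which hits are viral, so make the two explanations compete. Build trees of the source alignments, use members of established function to mark the RdRp and RT groups, and, where you find both, give each its own profile. Rescore everything and keep proteins for which RdRp wins, leaving near ties unresolved. Then remove any that BLAST or PalmScan identifies as RT-like, require two more kinds of RdRp evidence, and report the number left at each stage.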